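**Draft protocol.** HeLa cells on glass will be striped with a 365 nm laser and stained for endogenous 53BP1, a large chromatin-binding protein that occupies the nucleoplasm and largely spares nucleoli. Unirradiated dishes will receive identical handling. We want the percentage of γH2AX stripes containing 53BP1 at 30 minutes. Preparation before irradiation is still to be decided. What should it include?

**Comments.** Damage caused by handling is a common worry, but your matched unirradiated dishes will reveal it. Any recruitment assay also raises the question of whether a bright reservoir will obscure stripes and, probably, hold protein back. EXOSC10 is undercounted in this way unless released from nucleoli by 40 nM actinomycin D for an hour, enough to inhibit RNA polymerase I while avoiding the polymerase II block that impairs its recruitment. That difficulty requires a dominant nucleolar pool. Your protein has none to release, so ordinary sensitization is sufficient.

1. Incubate the cells overnight with 10 µM BrdU.
2. Irradiate 20–30 cells per preparation, with no further pretreatment.
3. Fix at 30 minutes and co-stain for 53BP1 and γH2AX.
4. Score the percentage of γH2AX stripes containing 53BP1 across three experiments.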